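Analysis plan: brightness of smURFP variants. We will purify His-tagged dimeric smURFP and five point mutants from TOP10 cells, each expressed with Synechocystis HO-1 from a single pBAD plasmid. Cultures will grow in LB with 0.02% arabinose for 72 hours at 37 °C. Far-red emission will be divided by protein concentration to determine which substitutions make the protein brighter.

A ranking by emission per unit protein could mistake differences in biliverdin content for differences in brightness. At this induction level, about four fifths of smURFP chains can lack the chromophore despite HO-1, whereas 0.002% arabinose can leave only about a tenth empty.

We will therefore first purify small cultures of each variant at both concentrations, recording yield, which we expect to fall with weaker induction, and A642/A280, which tracks relative loading. Because mutations may alter absorbance, intact-protein LC-MS will supply the loaded fractions.

To approach saturation, we will shake 40 µM weakly induced protein with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C, then repurify it on nickel resin.

Is this certain to work? No. The induction effect is unreplicated, and mutants may respond differently. We will scale up at 0.002% wherever the ratio improves at a usable yield, and call a mutant intrinsically brighter only if it emits more per loaded chain.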